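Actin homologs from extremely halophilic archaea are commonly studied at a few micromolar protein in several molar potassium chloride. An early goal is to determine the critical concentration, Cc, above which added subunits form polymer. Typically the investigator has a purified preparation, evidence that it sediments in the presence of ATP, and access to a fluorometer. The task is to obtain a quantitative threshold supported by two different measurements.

The conventional approach is to add ATP and expect scattering to rise severalfold within minutes. Its flaw is that a haloarchaeal actin can pellet yet produce no detectable rise, even over hours. A crowding agent can reveal assembly, probably by collecting small or unstable filaments into bundles. Step 4 is therefore the decisive one.

1. Quantify the protein, using a BCA assay if it lacks tryptophan.
2. Incubate a PEG-free series with 2.5 mM MgATP for three hours at 37 °C. Spin at about 436,000 × g for 30 minutes. Estimate Cc from the x-intercept of pelleted versus total protein, because inactive material can prevent a supernatant plateau.
3. Transfer fresh protein into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
4. Test the top concentration with and without 17.6% PEG 8000, initiating with 3 mM MgATP. Include ADP and protein-free controls. Monitor final salt, as PEG can make KCl crystallize. Choose a PEG level at which ATP scatters clearly and ADP barely registers, using none if none is needed.
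5. Incubate a series in that mixture for three hours at 37 °C, including several concentrations below the expected Cc. Measure at 90° and 315 nm. Remeasure some tubes later to establish that assembly is complete.
6. Subtract blanks of identical PEG content and fit I = b + m·max(0, C − Cc), where I is intensity, b is baseline, m is slope and C is total protein.
7. Report both estimates as apparent. They can agree closely, but crowding may shift the threshold.

These conditions derive from a single protein, so the pilot and plateau checks are essential. PEG bundles do not reveal native dynamics, and negative-stain electron microscopy offers poor confirmation because the salt crystallizes.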